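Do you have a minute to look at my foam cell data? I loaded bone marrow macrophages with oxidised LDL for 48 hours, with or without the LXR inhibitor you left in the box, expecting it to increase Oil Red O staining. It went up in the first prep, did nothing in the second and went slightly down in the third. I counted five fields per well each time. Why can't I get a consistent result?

My best bet is a small effect lost in noise, since five fields sample patchy staining poorly and each prep is only one replicate.

1. Reduce sampling noise by reimaging your existing wells at 20 preset positions, measuring stained area per cell blind, and normalising to each prep's vehicle.
2. Loading may be saturated or variable. Use one oxidised LDL lot, match density and differentiation time, and try 10, 25 and 50 µg/mL for 24 hours.
3. Inhibiting LXR can reduce both cholesterol efflux and triglyceride synthesis, and Oil Red O detects the net result. Include HDL or apoA-I as an acceptor so efflux counts.

Next time, check Abca1 mRNA with and without inhibitor. If it doesn't fall, check the stock and dose. Also run a dose response in unloaded cells beside T0901317, since a ligand labelled as an inhibitor may partially activate LXR in some cells. If Abca1 falls but staining stays flat, measure cholesteryl esters directly.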